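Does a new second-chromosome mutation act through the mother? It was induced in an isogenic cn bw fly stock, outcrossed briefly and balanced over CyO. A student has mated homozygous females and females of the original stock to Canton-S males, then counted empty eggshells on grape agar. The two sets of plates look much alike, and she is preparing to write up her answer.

Concluding "no maternal effect" would confuse equal totals with equal causes. If background arrests a fraction b of eggs and the mutation kills a fraction m of the remainder, hatching is (1 − b)(1 − m). Outcrossing changes b, so neither comparing totals nor subtracting parental losses recovers m. Add CyO sisters as a healthy baseline, stage timed DAPI-stained embryos, and locate the parental arrest. Dropping that stage from all genotypes removes the first factor. Compare cycles before and after, looking for controls that converge while mutants remain behind. Defects sharing a stage need further outcrossing or rescue.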